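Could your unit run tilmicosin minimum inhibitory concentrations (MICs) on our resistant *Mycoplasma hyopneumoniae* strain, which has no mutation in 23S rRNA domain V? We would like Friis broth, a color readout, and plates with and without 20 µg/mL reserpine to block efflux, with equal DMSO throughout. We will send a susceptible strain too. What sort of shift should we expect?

Most people would query the DMSO, but matching it means that it can't by itself explain a difference. What remains unmatched is any general burden that the inhibitor puts on the cells. Once an exposure exceeds what cells can stand, everything that depends on them declines, whether targeted or not. Virologists see this when one virus sickens mosquito cells and a second grows poorly, probably for lack of healthy hosts, although it looks like specific interference.

Your readout depends on bacteria growing enough to acidify the broth. You may therefore see lower MICs, possibly in both strains, without being able to credit a pump.

Reserpine at 20 µg/mL is used for other mycoplasmas, but it inhibits yours even without tilmicosin. We recommend 5 µg/mL in 0.5% DMSO. On the narrow evidence available, growth is unaffected there, and resistant strains lacking target mutations can still shift by up to several hundredfold. Yours may not. We'll include reserpine-only and solvent-only wells for both strains, and interpret the MICs only if those turn simultaneously.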